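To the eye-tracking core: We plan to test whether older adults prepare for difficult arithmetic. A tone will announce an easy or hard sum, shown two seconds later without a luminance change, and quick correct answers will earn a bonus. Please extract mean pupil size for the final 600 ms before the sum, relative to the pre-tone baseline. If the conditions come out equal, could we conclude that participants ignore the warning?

Reply: Your measurement would close very soon after the process of interest is likely to begin. When a signal accumulates gradually, an early average contains little of the eventual difference, however strong the push behind it.

People awaiting a punctual event appear to mobilise just in time, and their pupils follow with a delay. Your participants could be gearing up for the hard sums while their diameters have barely separated. Equal means would thus leave the question open, and you might attribute to older people a failure of planning that they don't have.

We suggest asking how fast the pupil is widening, which can reveal preparation when size shows nothing. We would regress cleaned diameter on time from roughly −700 to +300 ms around the sum's onset, separately for each person's easy and hard averages. That window rests on limited evidence, so we would first locate the final rise with all conditions combined and fix the start there. We would also confirm that the rise is roughly straight and that small window shifts preserve the direction of any effect. Steeper slopes before hard sums would suggest that the warning is being used, even with identical means.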